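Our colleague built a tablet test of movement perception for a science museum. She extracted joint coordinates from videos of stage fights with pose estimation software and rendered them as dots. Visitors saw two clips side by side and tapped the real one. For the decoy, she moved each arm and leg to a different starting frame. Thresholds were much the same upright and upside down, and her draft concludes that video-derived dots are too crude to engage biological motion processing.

The conclusion does not follow, because these decoys would be expected to give similar thresholds even with excellent motion capture. Every arm and leg keeps its natural internal movement. The decoy therefore probably still reads as a person, and flipping the screen harms it about as much as the real clip.

I recommend breaking the timing between joints of the same limb. Remove the head and retain three randomly selected limbs in all figures. With clips of length S, around 1.5 seconds, sample three offsets from −kS/2 to +kS/2, where k controls difficulty. Reuse that trio in every limb, randomly deciding each time which joint gets which offset. Estimate the k giving 75 percent correct in each orientation, flipping both clips together. The inverted threshold should be about twice the upright one.

She should keep a matched control with one of the three offsets per whole limb. The contrast has not been established for pose estimates or continuously visible dots, so she should try both versions on the tablet before blaming the videos.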